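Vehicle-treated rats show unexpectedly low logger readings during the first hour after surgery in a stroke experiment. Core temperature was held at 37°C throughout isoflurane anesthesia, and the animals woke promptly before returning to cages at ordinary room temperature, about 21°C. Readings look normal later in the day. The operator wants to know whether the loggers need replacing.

The readings are probably real. Thermoregulation can stay impaired after isoflurane clears, so expect unwarmed rats, controls included, to reach about 34.5°C roughly 45 minutes after waking. Do not rely on stroke fever to compensate, as even warmed animals may reach only 37–38°C. The dip is less well established after stroke, so inspect sham and stroke traces separately. Keep the early readings. Set cages half over a 37°C mat for about six hours, log every five minutes through 24 hours, and extend warming if temperatures fall again.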